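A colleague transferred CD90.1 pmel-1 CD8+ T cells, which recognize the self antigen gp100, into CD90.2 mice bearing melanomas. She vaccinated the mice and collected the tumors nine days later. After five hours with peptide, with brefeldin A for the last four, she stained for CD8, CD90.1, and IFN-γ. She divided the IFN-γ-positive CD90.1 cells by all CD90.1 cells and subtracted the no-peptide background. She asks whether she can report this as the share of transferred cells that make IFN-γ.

Most people would divide the responders by the number of specific cells, as she did, and here that is correct.

The thing to review in such a fraction is how the denominator was counted. Trouble arises when it comes from tetramer staining. Soon after vaccination, self-reactive cells in a tumor may have too few receptors, or receptors of too low an affinity, to hold tetramer, although abundant peptide still makes them produce IFN-γ. They then enter the numerator while missing from the denominator.

She identified her cells by CD90.1. That stain does not depend on the T cell receptor, and every responder she counted lies inside the population she divided by. No tetramer comparison or correction is needed.

She should go ahead with 100 × (IFN-γ-positive CD90.1 cells ÷ all CD90.1 cells), minus the same percentage without peptide, for each mouse. As usual, the gate should exclude dead cells and retain those that lowered CD8 during stimulation. The result is the percentage of recovered donor cells able to make IFN-γ at that peptide dose.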